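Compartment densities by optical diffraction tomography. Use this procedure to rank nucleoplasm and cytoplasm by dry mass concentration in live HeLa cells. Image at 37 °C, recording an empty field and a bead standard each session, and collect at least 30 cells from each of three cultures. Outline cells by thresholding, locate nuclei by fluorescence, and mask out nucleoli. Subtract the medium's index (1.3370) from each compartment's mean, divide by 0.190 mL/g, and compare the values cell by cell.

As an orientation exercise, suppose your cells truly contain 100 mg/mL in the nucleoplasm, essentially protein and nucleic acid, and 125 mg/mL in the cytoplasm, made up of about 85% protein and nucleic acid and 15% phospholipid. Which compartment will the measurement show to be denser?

The instrument measures refractive index, so the ranking depends on whether one conversion factor serves both compartments well enough. Protein and nucleic acid both sit near 0.190 mL/g, so your nucleoplasm should give an index excess of about 0.0190. Phospholipid has a lower increment, roughly 0.14 to 0.16 mL/g, which means the cytoplasm will be slightly underestimated.

With 15% phospholipid, the cytoplasm's weighted increment is about 0.183 to 0.186 mL/g. At 125 mg/mL, that gives an excess of about 0.023, which converts to 120 to 122 mg/mL. To erase the difference, the average increment would have to fall to 0.152 mL/g. Even if the lipid contributed nothing, the remaining material would read about 106 mg/mL, so composition cannot reverse the order.

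I would also consider the cell's thin edges. Tomography has poorer axial than lateral resolution, so thin cytoplasm blurs with the medium, and a generous threshold can pull its mean down. This would have to remove about a sixth of the cytoplasmic signal, over and above any loss in the nucleus, to produce a tie. With a sensible outline, most of the counted volume lies in the thicker cell body, so some narrowing of the gap is more likely than its loss. You can confirm that by eroding the mask slightly. Any error in the medium's index shifts both compartments equally and leaves the ranking alone.

Your measurement should show the cytoplasm as denser, at roughly 120 mg/mL against 100 mg/mL for the nucleoplasm, corresponding to indices of about 1.360 and 1.356. That gap of about 0.004 is readily resolved in paired compartment means. The procedure gives the correct ranking, while slightly understating the true 25 mg/mL difference.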